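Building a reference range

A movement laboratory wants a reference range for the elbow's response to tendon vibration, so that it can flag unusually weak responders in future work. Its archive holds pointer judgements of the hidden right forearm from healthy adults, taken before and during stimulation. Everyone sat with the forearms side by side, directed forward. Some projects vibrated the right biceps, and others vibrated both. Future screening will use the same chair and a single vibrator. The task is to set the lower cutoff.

First separate the records by whether the left biceps was vibrated, and derive the cutoff only from those that match the future procedure. With parallel forearms, two-arm vibration yields an illusion about 2–3° smaller, a loss of roughly one fifth, even though only the right arm is judged. The likely reason is that the brain partly relies on the difference between aligned arms' spindle signals. Pooling would pull the cutoff down and let some weak responders pass as typical.

Score each retained trial as baseline minus vibrated angle, measured above horizontal. Average within people and take the chosen lower percentile, with its uncertainty.

The excluded records should not be rescued by adding a constant. The size of the reduction is poorly established beyond young men's right arms, and it must be measured locally before any conversion is considered.

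1. Test the left forearm both parallel and rotated outward about 90° at equal elevation, with its vibrator on and off. Stimulate the right in all four conditions, randomising three or more repeats of each.
2. Condition both arms at the test angle with a three-second flexor contraction at 30–50% effort, and obtain a baseline.
3. Deliver 70–80 Hz at about 1 mm, obtaining the next judgement after 30 seconds without interrupting vibration. Because the illusion fades slowly, confirm recovery before proceeding.
4. Compute each person's one-arm minus two-arm illusion in each posture, and test the posture-by-vibration interaction with repeated measures. Plan the sample around a 2° effect and pilot variability in these paired differences. Little reduction should remain after rotation.
5. Verify that the left arm's own illusion is similar in both postures, which argues against a weakened stimulus.
6. Following a judgement with both parallel arms vibrated, stop or maintain left vibration for 30 seconds. Stopping should produce around 3° more extension than maintaining it.

Publish the cutoff together with the posture and stimulation of both arms, since it applies to that arrangement.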